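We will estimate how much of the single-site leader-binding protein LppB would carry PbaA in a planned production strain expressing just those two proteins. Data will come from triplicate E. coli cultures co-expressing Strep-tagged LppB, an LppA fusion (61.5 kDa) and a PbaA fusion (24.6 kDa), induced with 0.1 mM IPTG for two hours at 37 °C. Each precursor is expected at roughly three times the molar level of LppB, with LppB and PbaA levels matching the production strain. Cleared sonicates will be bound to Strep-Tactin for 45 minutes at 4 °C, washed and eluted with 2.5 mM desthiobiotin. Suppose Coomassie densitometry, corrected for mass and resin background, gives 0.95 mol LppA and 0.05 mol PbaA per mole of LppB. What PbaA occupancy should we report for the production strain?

If I picture myself as a newly made LppB, I have one site and two suitors, each in threefold excess. LppA alone could fill every copy of me. The recovered occupancies sum to one, so PbaA's 5% is its share of a contested site. In the production strain, I never meet LppA.

Allowing for what is bound, free LppA and PbaA are roughly 2.05 and 2.95 times total LppB. At equilibrium, a 19:1 split implies about 27-fold tighter binding of LppA, but gives no absolute affinity. If PbaA were at an illustrative 30 μM and LppB at 10 μM, a dissociation constant of 1 μM would give about 95% occupancy without competition, whereas 100 μM would give about 20%.

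I then spend 45 minutes in diluted lysate, followed by washes. If PbaA leaves me, LppA can replace it, so even the 5% may understate my occupancy in the cell.

I would not report 5%, or any production-strain figure, from this experiment. Occupancy will probably be much higher and could approach saturation. I would repeat the pull-down with only LppB and PbaA expressed, treat that as a lower bound because of washing losses, and check it against a measured dissociation constant and soluble cellular concentrations.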